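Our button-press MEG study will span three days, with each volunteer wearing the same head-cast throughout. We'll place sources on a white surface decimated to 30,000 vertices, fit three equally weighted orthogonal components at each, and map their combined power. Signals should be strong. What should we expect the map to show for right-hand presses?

Repositioning between days would worry most people, but reusing the cast keeps it small.

Decimation also alters local geometry, and a model tied to that geometry inherits any error large enough to measure. With fixed dipoles, full-resolution or patch-averaged white normals don't improve fit, probably because a 10° turn is below MEG's resolution of about 15°. White-to-pial link vectors, some 25° away, usually do.

All of that requires a direction imposed by the mesh, and you impose none. Three equally weighted orthogonal components span every direction, and rotating them leaves their combined power unchanged. Run the analysis as it stands, and expect the main movement-related peak near the hand area of the left sensorimotor cortex.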